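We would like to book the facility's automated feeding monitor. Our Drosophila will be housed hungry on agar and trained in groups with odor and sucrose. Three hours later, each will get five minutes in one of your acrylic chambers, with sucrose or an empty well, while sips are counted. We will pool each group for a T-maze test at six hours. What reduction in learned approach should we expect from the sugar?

We can't promise any, and the reason is that measuring the encounter means relocating it. An instrument supplies an environment as well as a reading, and the influence of a reward on an established memory can vary from one environment to the next.

For your assay, five minutes of sucrose in a housing-type agar vial lowers performance, whereas sucrose in a T-maze tube does not. We don't know which our chambers resemble, because no one has identified what matters about the vial. Their being unlike your training apparatus is no reassurance, since that isn't the deciding factor: flies both trained and re-exposed in vials show the loss. We suspect that you could record plenty of sips with little change in memory, and be tempted to conclude that eating the reward again has no effect.

Please start with a short booking and include a vial reference. Use 25 ml vials containing 3 ml of 1% agar, lined with dried-sucrose or plain paper, for five minutes at the same three-hour point. Keep both setups free of added odor, as an unfamiliar smell paired with the sugar preserves the memory. Aim for ten reciprocal replicates per condition. The vials should show a drop. If our chambers don't match it, give the exposure in vials for your memory experiments.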